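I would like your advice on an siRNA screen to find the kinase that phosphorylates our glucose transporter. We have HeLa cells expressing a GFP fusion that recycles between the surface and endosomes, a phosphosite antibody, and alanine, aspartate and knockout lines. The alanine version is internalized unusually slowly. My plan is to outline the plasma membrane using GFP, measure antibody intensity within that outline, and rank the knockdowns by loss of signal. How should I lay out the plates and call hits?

Each image combines a GFP signal from all the transporter with an antibody signal from whichever molecules were phosphorylated at fixation. Your slow alanine variant suggests those molecules may be leaving the surface. The membrane outline could therefore hold almost no specific signal, and your ranking would reflect noise.

Run a pilot first. Stain wild type with and without a treatment that visibly traps the transporter inside, treating alanine and knockout cells identically. Check that relatives do not contribute staining. Measure surface and interior separately, looking for a GFP-associated internal gain confined to wild type.

Also blot wild-type, phosphatase-treated, alanine and aspartate proteins. If the mimic is recognized and the dephosphorylated and alanine forms are not, test it as a detection control. Its epitope resists phosphatases, so it may stain even at the surface.

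If the pilot reproduces, screen under trapping conditions with these controls on every plate. Rank background-subtracted internal antibody signal per unit of internal GFP against nontargeting wells. Confirm hits independently, since knockdowns can alter trafficking and trapping might itself induce phosphorylation.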